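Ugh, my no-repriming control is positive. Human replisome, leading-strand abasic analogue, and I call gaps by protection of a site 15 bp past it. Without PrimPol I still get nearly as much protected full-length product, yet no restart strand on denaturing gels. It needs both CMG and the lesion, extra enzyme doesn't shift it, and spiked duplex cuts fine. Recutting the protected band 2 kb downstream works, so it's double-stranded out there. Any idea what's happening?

My bet is that you are recovering lagging-strand daughters. They can resist cutting this close to a leading-strand lesion, yet they are duplex at 2 kb and contain no restart strand. Your recut therefore cannot distinguish them from reprimed molecules.

I would consider these causes, in order:

1. Lagging-strand daughters are surviving the digest. Stagger sites for three different enzymes from about 20 to 85 bp past the lesion, since these daughters rarely resist all three, while longer repriming gaps do. Those distances apply to yeast proteins, so treat them as starting points.
2. Pol alpha is repriming at scattered positions, giving a smear hidden among the Okazaki fragments. Titrate it down in roughly threefold steps, and raise RPA separately. The protected band may persist, since fully single-stranded tails also resist cutting, but cutting at 2 kb should fall. Omit Pol alpha altogether if you use a preprimed fork.
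3. A fork is arriving from the other end. Its lagging-strand synthesis would copy the damaged strand and leave a gap beside the lesion. This matters if CMG can load at the far end or at nicks. Test a template lacking the intended loading site, and block the end or repurify if synthesis persists.
4. The parental strands are reannealing behind CMG. This is likelier if lagging-strand synthesis is weak, and could leave the stalled strand in a bubble with your site unpaired. More RPA should reduce it.

The quickest discriminator is to isolate the protected band from a ligase-free reaction and run it on an alkaline gel. Mostly Okazaki fragments with little stalled strand means lagging-strand daughters. A stalled strand plus a smear could be a mixture or the second or third explanation, while a stalled strand alone suggests reannealing. Distinguish these with strand-specific probes for each nascent strand about 2 kb downstream. If your template is Dam-methylated, brief DpnI digestion also helps, because it cuts reannealed parental DNA much faster than hemimethylated daughters.

For the PrimPol assay, choose the shortest window that removes Okazaki fragments while retaining stalled and restart strands. PrimPol may restart close to the lesion, and gaps ending before your farthest site are lost, so the signal is a lower bound. Separate digests at around 100, 300 and 1,000 bp can show whether it shortens longer gaps. Failing that, score restart strands directly, comparing wild-type and catalytically dead PrimPol at the lowest workable Pol alpha concentration.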